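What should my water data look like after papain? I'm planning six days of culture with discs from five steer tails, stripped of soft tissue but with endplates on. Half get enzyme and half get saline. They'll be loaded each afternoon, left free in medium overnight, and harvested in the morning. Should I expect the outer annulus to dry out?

With only two final measurements, you can see a gap but can't tell who moved. Controls have responses of their own, which get booked to the treatment. In viral entry screens, a supposedly universal control enters some cell lines poorly, probably through a blocked route, and everything scored against it looks too efficient.

Your saline discs may shift upward instead. Their outer annulus can swell past its native water content while papain tissue stays close to it, which mimics drying. This varies by lab, so find out in your rig.

Randomly reserve discs from every tail for sampling on dissection day. Wash all groups identically, weigh outer annulus promptly, and freeze-dry it to constant mass. Papain below fresh supports real drying. Saline above fresh, with papain matching fresh within a margin chosen beforehand, means that the controls swelled.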